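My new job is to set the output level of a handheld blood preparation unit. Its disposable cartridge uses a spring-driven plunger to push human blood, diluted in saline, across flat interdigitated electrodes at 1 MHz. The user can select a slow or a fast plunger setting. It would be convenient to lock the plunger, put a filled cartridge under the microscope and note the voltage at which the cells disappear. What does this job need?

Resting and moving cells can receive different exposures in a nonuniform field. Over planar electrodes in saline, resting red cells can survive on the electrode centres while flowing ones lyse. The evidence is slight, and my cartridge may differ, but locking the plunger risks condemning a good unit. A matched locked and running comparison would check that. I will let the plunger run and find the voltage at which cells still enter but no longer leave, staying well below 55 °C. Faster flow needs more voltage, so I will calibrate each plunger setting separately.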